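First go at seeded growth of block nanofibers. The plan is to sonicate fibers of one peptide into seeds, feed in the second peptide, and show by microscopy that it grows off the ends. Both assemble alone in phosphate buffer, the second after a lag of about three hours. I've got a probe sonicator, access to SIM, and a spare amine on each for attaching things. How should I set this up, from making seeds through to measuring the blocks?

I'd label the peptides in different colors and add freshly dissolved second peptide to short seeds, finishing growth well within its three hour lag.

- Attach Alexa Fluor 488 and 568 NHS esters separately, purify, and blend each with its unlabeled peptide at 1 to 5 mol% before assembly.
- Sonicate the first fibers on ice at about 20% amplitude, one second on and two off, for one to two minutes of on time. Aim for 200 to 500 nm, checking by SIM, and use them that day.
- Dissolve the second peptide in HFIP, dry it, and redissolve just before use, since leftover aggregates seed themselves.
- Keep the buffer and feed concentration that gave your lag, varying the seeds for feed to seed ratios of 2, 5 and 10. Don't stir.
- At 15, 30, 60 and 120 minutes, dilute onto #1.5H coverslips (polylysine coated for anionic fibers), rinse and image promptly.
- Align channels with multicolor beads and trace at least 100 fibers per condition in Fiji.

Run unseeded feed and a mixture of preformed fibers alongside, to check for spontaneous nucleation and end joining. Success is new color extending from seed ends, with final block length increasing with the ratio.

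If separate fibers appear, lower the feed concentration. If nothing grows, feed the first peptide to check that the seeds are active.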